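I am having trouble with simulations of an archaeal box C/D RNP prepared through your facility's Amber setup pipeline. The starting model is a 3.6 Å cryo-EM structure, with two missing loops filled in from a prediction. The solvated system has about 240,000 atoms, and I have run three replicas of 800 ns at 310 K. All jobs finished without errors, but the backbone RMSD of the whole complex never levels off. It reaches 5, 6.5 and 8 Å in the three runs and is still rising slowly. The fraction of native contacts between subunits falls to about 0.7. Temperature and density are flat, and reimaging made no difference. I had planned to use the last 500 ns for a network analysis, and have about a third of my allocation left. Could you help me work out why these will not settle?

My best bet is that imperfect interfaces in the starting model are loosening, with normal hinge motion inflating the RMSD. These RNPs are flexible, so global RMSD may never flatten, but a continuing loss of contacts needs explaining.

Before spending more allocation, fit each domain separately, excluding the predicted loops, and plot contacts for each interface and the RNA's tertiary contacts over time. What moves first should separate these causes.

1. The model has local errors. At 3.6 Å, side chains and RNA geometry are uncertain, and predicted loops can add strain. Suspect this if the same region fails early in every replica. Check it against the map and with MolProbity, review protonation, and rebuild it in ISOLDE.

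2. The domains are moving normally. Fibrillarin and the Nop5 N-terminal domain can swing substantially together. If individual domains stay within about 2 to 3 Å and the core interfaces hold, your runs are probably usable.

3. Equilibration was too brief. If the pipeline released restraints quickly and contacts dropped immediately, taper them from 10 to 0.1 kcal/mol/Å² over 20 to 50 ns.

4. The pipeline's defaults are unsuitable. Suspect this if kink-turns or protein-RNA contacts fail first. Read the tleap log for the force fields, water and ions actually used. OPC water can gradually disrupt some protein-RNA interfaces and intricate RNA folds, though how widely is uncertain. Polarizable OPC3-pol can disorganize the protein, starting at loops and termini. If you find either, compare with ff14SB, OL3 and SPC/E, which may better preserve 2′-OH contacts like those in kink-turns. Use 150 mM KCl with matching ion parameters, retaining any well-supported magnesium and cofactor. Also check that the complex stays clear of its periodic images, which reimaging cannot fix.

You have roughly 1.2 µs left, so test the indicated fix in two 100 ns runs, comparing contact loss with the same period in the originals. If it helps, extend both and add a third, to about 350 ns each. Water effects can take over 500 ns to appear, so if your contacts failed late, use two 600 ns runs instead and treat stability as provisional. If the fix fails, use weak distance restraints at the failing interface, recognizing that they bias nearby correlations.

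Avoid pooling the last 500 ns as they stand, because drift creates spurious correlations. Build networks per replica using local fits or contacts, and report only pathways that recur across replicas and time blocks.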